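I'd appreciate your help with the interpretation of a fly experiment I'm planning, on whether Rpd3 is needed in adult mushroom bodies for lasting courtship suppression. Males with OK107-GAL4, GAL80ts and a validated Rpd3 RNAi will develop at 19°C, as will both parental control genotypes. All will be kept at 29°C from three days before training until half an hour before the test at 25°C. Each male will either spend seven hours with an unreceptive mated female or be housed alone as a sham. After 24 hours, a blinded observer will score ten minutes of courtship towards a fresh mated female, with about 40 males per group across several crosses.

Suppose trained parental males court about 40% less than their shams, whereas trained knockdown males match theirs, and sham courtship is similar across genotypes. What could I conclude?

The temperature shift deserves a look, because several days at 29°C can affect courtship and memory. To explain your result, though, heat would have to abolish suppression selectively in the knockdown males. Both parental controls receive the same treatment and still suppress by 40%, so the regime clearly permits memory. Similar sham courtship also argues against general sickness or a floor effect, and rearing at 19°C keeps GAL80 active, making a developmental defect unlikely.

The more relevant limit is anatomical. OK107 drives strongly in the mushroom bodies but also in some other neurons, including cells in the pars intercerebralis and optic lobes. Given the established role of the mushroom bodies in courtship memory, they remain the likeliest site, and a second driver or mushroom body GAL80 would confirm it.

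You could conclude that Rpd3 is needed in adult OK107-expressing neurons, most likely the mushroom bodies, for normal 24-hour courtship suppression under these conditions. Support that with the genotype-by-training interaction, showing that suppression is smaller than in each parental control, and use the confidence interval to judge how complete the loss is.

The result would not identify the stage of memory affected. Knockdown spans training and retention, and the protein will not recover in half an hour at 25°C, so acquisition, consolidation and retrieval all remain candidates. Intact suppression immediately after training would narrow the defect to lasting memory.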